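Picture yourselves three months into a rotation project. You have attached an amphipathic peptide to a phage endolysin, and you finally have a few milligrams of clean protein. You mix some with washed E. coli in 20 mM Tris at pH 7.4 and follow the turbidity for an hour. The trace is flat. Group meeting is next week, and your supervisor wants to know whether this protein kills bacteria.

Most of you would plate that same suspension. Plating does catch deaths that turbidity misses, but it keeps the buffer, and the buffer can hide several logs of killing even without salt. Changing to HEPES at the same pH, or making the Tris slightly more alkaline, may reveal it.

So draw a square. Its rows are Tris and HEPES, both 20 mM, and its columns are pH 7.4 and 8.0, measured at 37°C. Each box gets about a million washed cells per milliliter, with enzyme in one tube and an equal volume of storage buffer in another. Keep them at 37°C, neutralizing and plating at 0, 1, 3, 6 and 12 hours. Wherever the controls stay healthy, divide control counts by matching treated counts and take the base-ten logarithm.

We know too little to predict which box will win. A preset reduction, say one log, in three independent cultures earns the description "conditionally active." Whether the protein works in saline or on a surface takes another experiment.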